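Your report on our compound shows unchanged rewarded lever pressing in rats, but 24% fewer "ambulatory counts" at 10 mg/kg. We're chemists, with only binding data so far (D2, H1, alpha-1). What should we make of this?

The likeliest explanation is mild sedation or motor slowing at 10 mg/kg, and on its own it is no reason to drop the compound. Ambulatory counts are infrared beam breaks recorded as a rat walks around a test chamber, so the animals moved about a quarter less than controls. Unchanged lever pressing means they were still able and willing to work for a reward. Slightly drowsy rats often explore less but perform normally when given something worth doing.

Any of your three targets could do this. Blocking H1 in the brain causes drowsiness, and alpha-1 blockade can reduce arousal or lower blood pressure. Substantial D2 blockade usually suppresses lever pressing too, but modest blockade can reduce spontaneous movement while sparing a well-trained, cued response, possibly because practice makes it less dependent on dopamine. Normal pressing therefore doesn't mean you have missed D2. Binding alone doesn't establish antagonism, and these results don't prove brain penetration.

Before redesigning anything, look at the confidence interval and any lower doses. Activity is variable, and 24% in a small group can be chance. Check also that both tests covered the same period after dosing, as a short-lived effect could appear in only one.

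Next I'd run functional assays at all three receptors, in agonist and antagonist modes, and measure plasma and brain concentrations at the time of testing. Comparing unbound brain concentration with each Ki is the quickest way to see which receptors are plausibly occupied. Then repeat both behavioural tests with vehicle and 3, 10 and, if tolerated, 30 mg/kg, using about ten rats per group. If the cause remains unclear, ex vivo receptor occupancy is the fallback, or blood pressure measurement if brain levels are low.

For the chemistry, should H1 or alpha-1 dominate and sedation be unwanted, aim for roughly 30-fold selectivity over it. A close analogue with much weaker H1 binding, if you have one, would make a particularly informative comparison.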